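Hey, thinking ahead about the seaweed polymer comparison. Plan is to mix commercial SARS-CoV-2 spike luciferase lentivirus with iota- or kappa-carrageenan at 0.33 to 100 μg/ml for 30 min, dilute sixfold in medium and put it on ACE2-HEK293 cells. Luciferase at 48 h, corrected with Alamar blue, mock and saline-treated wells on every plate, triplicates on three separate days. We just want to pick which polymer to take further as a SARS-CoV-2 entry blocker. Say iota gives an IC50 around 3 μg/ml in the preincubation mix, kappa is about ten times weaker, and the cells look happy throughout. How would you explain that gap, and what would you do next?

The main thing I'd weigh is whether the lentiviral particle is setting the ranking. Its spike density and envelope differ from those of SARS-CoV-2, and polyanions can inhibit lentiviral attachment nonspecifically. That could shift the IC50s, but changing your choice would mean erasing a tenfold advantage. Both polymers face the same particle, and authentic virus also uses spike and cell-surface heparan sulfate to attach, so a reversal seems unlikely.

The preparations could also differ in chain length, solubility or purity. Kappa aggregates with potassium, and commercial samples often contain some iota. Properly dissolved stocks at these low concentrations are unlikely to lose 90% of their activity to aggregation, and iota contamination would mean pure kappa is weaker still.

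The likeliest explanation is sulfation. Iota carries two sulfates per disaccharide against kappa's one, making it a better multivalent decoy for basic patches on spike. Many weak contacts act together, so doubling the charge can plausibly give tenfold greater potency, although this assay doesn't establish the binding site.

I'd take iota forward. Report its IC50 as 3 μg/ml during preincubation, equivalent to 0.5 μg/ml after dilution, with kappa at about 30 and 5 μg/ml respectively. Next, have an appropriate containment lab confirm the dose response with authentic SARS-CoV-2, ideally in airway cultures, keeping kappa as a comparator and checking viability. A VSV-G pseudotype alongside would help show how broad the effect is, but inhibition there wouldn't disqualify iota as an entry blocker.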